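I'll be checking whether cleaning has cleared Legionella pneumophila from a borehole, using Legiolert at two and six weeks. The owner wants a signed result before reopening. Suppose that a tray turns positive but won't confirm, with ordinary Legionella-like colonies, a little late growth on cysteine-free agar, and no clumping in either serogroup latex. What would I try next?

I'd be excluding a candidate purely for lacking the usual traits, which is how exceptional members of any group go uncounted. Searches for DNA carried along by mobile elements suffer similarly: demand a minimum length, and real fragments of a few bases are never examined. My equivalent demands are cysteine dependence and agglutination, and trusting them could reopen a colonised borehole.

Some environmental L. pneumophila fail both together, for reasons unknown. Their sparse growth continues on fresh cysteine-free agar, so another subculture wouldn't help. I'd mark the tray presumptive and run mip qPCR on the well fluid, or MALDI-MS in duplicate. If that didn't confirm it, I'd test the other positive wells before signing anything off as false.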